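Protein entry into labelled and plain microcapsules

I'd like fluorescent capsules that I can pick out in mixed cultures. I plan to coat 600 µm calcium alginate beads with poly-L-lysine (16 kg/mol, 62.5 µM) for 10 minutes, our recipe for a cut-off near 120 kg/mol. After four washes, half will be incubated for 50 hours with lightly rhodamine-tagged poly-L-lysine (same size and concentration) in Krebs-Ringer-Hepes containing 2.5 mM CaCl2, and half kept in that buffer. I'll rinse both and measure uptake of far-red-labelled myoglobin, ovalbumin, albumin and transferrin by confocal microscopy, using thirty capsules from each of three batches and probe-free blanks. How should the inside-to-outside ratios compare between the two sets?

The four probes are about 17 kg/mol for myoglobin, 45 for ovalbumin, 66 for albumin and 80 for transferrin. All lie below 120 kg/mol, so all should enter the plain capsules, with the larger ones entering more slowly. Their ratios need not reach one, because alginate partly excludes proteins by size and charge.

Matching ratios would require the labelling step to leave the membrane unchanged. However, the cut-off of an alginate–poly-L-lysine membrane depends on coating time, and ten minutes stops the reaction well before the bead's binding sites are exhausted. Lightly tagged poly-L-lysine is essentially the same reagent, supplied afresh at the same concentration for 300 times as long. The first coat will slow its entry, but flexible 16 kg/mol chains are unlikely to be kept from the free alginate beneath for 50 hours. They should continue to bind and displace calcium, making the membrane thicker and tighter. The cut-off need only fall by about a third to reach transferrin, so this effect is likely to matter.

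Such prolonged exposure could also wrinkle or crack some capsules. These would appear as individual capsules that fill with every probe, and are less likely to dominate than tightening. The buffer-only set accounts for soaking, but receives none of the additional polymer.

Intact labelled capsules should therefore show lower inside-to-outside ratios at the same uptake time, most clearly for transferrin and albumin, which may be largely excluded. Ovalbumin may also fall, while myoglobin should change least. The exact new cut-off requires measurement. To obtain fluorescent capsules that match the plain ones, include the tagged polymer in the original ten-minute coat, keep total poly-L-lysine at 62.5 µM, omit the second incubation, and confirm with the same probes.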